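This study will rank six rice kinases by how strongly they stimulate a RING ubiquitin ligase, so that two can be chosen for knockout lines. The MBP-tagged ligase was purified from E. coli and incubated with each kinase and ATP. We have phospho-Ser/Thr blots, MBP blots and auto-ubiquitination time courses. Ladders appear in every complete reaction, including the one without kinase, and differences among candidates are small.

Ranking will wait for a dephosphorylated baseline, because bacterial kinases may already have phosphorylated and activated the ligase, hiding real stimulation. How often this happens is unknown, so we will test our batch. We will titrate lambda phosphatase until the phospho-signal stops falling, repurify the ligase, and add each kinase or its inactive version with ATP. Untreated, mock-treated, dephosphorylated and rephosphorylated samples will be compared for phospho-signal divided by MBP signal, and for activity at equal ligase input. If phosphatase lowers both relative to mock, candidates will be ranked by how well they restore them.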